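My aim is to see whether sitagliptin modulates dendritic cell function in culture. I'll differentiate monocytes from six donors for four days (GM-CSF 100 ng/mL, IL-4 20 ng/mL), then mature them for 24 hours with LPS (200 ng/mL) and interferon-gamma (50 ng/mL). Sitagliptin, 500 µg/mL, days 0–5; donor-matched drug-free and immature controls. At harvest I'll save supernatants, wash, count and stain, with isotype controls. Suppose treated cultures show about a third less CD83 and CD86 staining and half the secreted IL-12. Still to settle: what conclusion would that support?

Your dose is roughly 1 mM for five days, so it is fair to ask whether cell death could mimic modulation. To halve IL-12 through cell loss alone, you would need to lose about half the producing cells, which your harvest counts and scatter plots should reveal. Cell loss alone also would not lower CD83 and CD86 on intact, gated cells. Sitagliptin is not a potent cytotoxin, so I would not assume toxicity explains this pattern. Including a viability dye and expressing IL-12 per live cell will confirm that cheaply.

The concentration matters more for the scope of the claim. It is roughly a thousand times therapeutic plasma levels and far above what inhibits DPP-4, so other targets could contribute.

With comparable live-cell recovery, your result would support the conclusion that sitagliptin at 500 µg/mL dampens the maturation phenotype and IL-12 output of monocyte-derived dendritic cells in culture. The immature controls will show how partial that inhibition is. Because the drug is present throughout, the effect could arise during differentiation, maturation or both. It would not yet establish DPP-4 dependence, tolerogenic activity towards T cells or an effect at clinical doses.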